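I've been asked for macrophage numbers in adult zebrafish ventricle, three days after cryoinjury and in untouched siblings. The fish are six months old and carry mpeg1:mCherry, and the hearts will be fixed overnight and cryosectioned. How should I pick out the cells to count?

The handy label depends on what a cell is doing, and one group's cells will be in turmoil. Stress can strip cells of the trait that identifies them. Merely isolating neutrophils makes them shed an enzyme that some blood analysers recognise them by, so they get undercounted.

Going by red signal could likewise understate accumulation in my wounds. I can't assume that for heart, but in freshly lesioned adult retina this reporter misses many apparent macrophages, despite near-complete coverage in controls.

I'll therefore stain for the leukocyte protein L-plastin and count every positive cell with an intact nucleus. Scoring mCherry afterwards should reveal any gap. Adjacent sections get Mpx staining for neutrophils, and H&E for vacuolated, debris-laden macrophages. If neutrophils are plentiful, I'll subtract their density before calling anything a macrophage count.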